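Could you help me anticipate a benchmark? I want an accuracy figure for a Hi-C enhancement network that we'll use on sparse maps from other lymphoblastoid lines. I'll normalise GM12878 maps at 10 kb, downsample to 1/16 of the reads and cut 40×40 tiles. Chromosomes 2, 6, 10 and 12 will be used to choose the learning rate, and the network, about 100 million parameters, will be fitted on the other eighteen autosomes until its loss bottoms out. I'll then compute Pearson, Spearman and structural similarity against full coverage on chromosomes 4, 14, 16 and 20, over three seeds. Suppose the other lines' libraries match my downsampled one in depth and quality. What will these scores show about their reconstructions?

They will show how well the network fits its training data, and will probably overstate its accuracy on the other lines. Chromosomes 4, 14, 16 and 20 are in your training set: removing 2, 6, 10 and 12 from the 22 autosomes leaves eighteen, which include all four test chromosomes.

That overlap matters with this model. At 10 kb, non-overlapping tiles within about 2 Mb of the diagonal number in the tens of thousands, giving roughly as many target pixels as you have parameters. A network of that size, trained until its loss bottoms out, has ample opportunity to memorise particular tiles, including noise in the full-coverage targets. Pearson, Spearman and structural similarity will all reward that recall. Three seeds will only show how repeatable it is, since each has the same overlap. The amount of inflation can't be read from these scores.

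Using a single cell line is a much smaller concern for your purpose. Lymphoblastoid lines share most of their domains and loops, and you have matched depth and quality, so performance on unseen GM12878 chromosomes should be a reasonable guide. That similarity doesn't rescue the present figure, though, because a new library won't share the sampling noise or individual differences of the tiles the network was fitted to.

Retrain from scratch on the fourteen autosomes that remain: 1, 3, 5, 7, 8, 9, 11, 13, 15, 17, 18, 19, 21 and 22. Use 2, 6, 10 and 12 to choose the learning rate and stopping point, then score 4, 14, 16 and 20 once those choices are fixed. Report correlations by genomic distance, alongside the unenhanced input and a simple smoothing baseline, so that distance decay doesn't dominate the figure. Those held-out scores are the ones to quote as your estimate for the other lines.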